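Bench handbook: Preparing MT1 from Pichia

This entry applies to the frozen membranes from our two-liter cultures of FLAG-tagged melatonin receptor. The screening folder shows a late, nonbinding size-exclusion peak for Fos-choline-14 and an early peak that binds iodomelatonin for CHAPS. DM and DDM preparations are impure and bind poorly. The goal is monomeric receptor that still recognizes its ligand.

1. **Never let CHAPS outweigh Fos-choline-14 during purification.** Combine them at 0.25% Fos-choline-14 and 0.1% CHAPS (w/v) for extraction. CHAPS-rich blends seem gentler but restore oligomers.
2. Use 0.1% of each on both columns. Do not taper Fos-choline-14 further, because it keeps receptors apart.
3. Leave CHAPS below its 0.5% critical micelle concentration. A little protects binding, and its partner forms the micelles.
4. Test the monomer fraction for binding, since oligomers also bind. If adjustment is needed, change only CHAPS, using the least that works.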